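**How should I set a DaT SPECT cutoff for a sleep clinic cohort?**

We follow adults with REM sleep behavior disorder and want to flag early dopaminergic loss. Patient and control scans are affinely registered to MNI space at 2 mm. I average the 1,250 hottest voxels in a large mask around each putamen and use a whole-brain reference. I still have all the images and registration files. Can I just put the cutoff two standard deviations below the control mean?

**Best answer**

First give each scan its own voxel count, N = round(1250 × DET^0.6). DET is the absolute determinant of the 3 × 3 linear part of the affine mapping native millimeters to template millimeters. Strip out voxel-size scaling and invert the matrix if it runs backward. Values should center near 1.4, with smaller heads scoring higher.

This matters because registration scales the whole head, whereas striatal volume grows only as roughly intracranial volume^0.4. A small head therefore acquires an oversized striatum, and your 1,250 voxels capture just its brightest core. A DET higher by 0.2 can add around 10% to normal binding, enough to conceal early loss.

Make sure your masks comfortably exceed the largest N. Calculate (mean of the N hottest voxels / reference) − 1 on each side and keep the lower value. Only then derive your cutoff from the reprocessed controls.

The evidence behind this is narrow and doesn't establish prediction in sleep cohorts. Plot control binding against DET both ways, expecting the upward slope to flatten but not disappear.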